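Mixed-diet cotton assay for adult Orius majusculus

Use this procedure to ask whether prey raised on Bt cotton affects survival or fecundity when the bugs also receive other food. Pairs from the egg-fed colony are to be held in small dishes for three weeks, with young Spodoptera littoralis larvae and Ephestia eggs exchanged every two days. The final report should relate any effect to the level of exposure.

1. Count larvae removed under every schedule. Expect alternating bugs to remove about a third as many per prey period as bugs on larvae alone, on either Bt or non-Bt cotton. The timetable therefore overstates feeding.

2. Begin with two or three cycles of larvae-only, alternating and predator-free dishes. Supply an equal surplus, because prey number can affect removal. Proceed when larvae-only losses clearly exceed predator-free losses.

3. Subtract background losses and calculate removal per living bug per prey period. Divide the alternating value by the larvae-only value, then multiply by 0.5 for a provisional, still unproven estimate of relative dose.

4. Retain larvae-only groups on both cottons, because exclusive feeding is the worst case. Score effects under alternation too, since egg meals don't guarantee that harm disappears.

5. Include eggs alternating with no prey, starting half the replicates on each phase. Females survive these gaps well and lay roughly two thirds as many eggs as continuously fed females. If they match bugs given larvae between egg meals, the larvae add no detectable benefit.

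6. Report half exposure only if the removal ratio is near 1. Otherwise, report the estimate from step 3.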